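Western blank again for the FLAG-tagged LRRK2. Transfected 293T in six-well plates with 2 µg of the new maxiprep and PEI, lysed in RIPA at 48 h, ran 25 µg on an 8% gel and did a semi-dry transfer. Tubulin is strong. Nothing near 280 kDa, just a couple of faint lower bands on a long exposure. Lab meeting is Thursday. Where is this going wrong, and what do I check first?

My best bet is poor transfer, since semi-dry can move tubulin well while leaving a 280 kDa protein behind.

1. Rerun leftover lysate on a 6% or Tris-acetate gel with a known FLAG-positive control, heating at 70 °C for ten minutes to limit aggregation. Wet-transfer to PVDF overnight at 30 V and 4 °C, with 10% methanol and 0.05% SDS. Coomassie-stain the gel afterward to check transfer. A blank control implicates detection.
2. Digest the new maxiprep today and send it for whole-plasmid sequencing, because LRRK2 plasmids can rearrange and those lower bands could be truncations.
3. Retransfect now alongside an older, verified prep, with GFP to check efficiency, and lyse cold with fresh protease inhibitors. Lower bands also present in untransfected cells are background.

If it's still blank, try anti-LRRK2 or enrich by FLAG immunoprecipitation.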